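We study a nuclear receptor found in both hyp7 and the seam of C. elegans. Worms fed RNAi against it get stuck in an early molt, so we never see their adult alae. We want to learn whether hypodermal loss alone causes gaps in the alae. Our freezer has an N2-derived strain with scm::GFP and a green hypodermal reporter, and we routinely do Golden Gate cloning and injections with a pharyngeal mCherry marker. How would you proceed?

Your molting defect arises after ingested RNA reaches many tissues, so it cannot reveal where the receptor acts. RNA transcribed within one tissue can behave differently. A hairpin expressed in the hypodermis can deplete GFP there while leaving neighboring seam cells as bright as usual. Assuming that systemic RNAi must silence both would make you abandon a workable experiment, so start in your N2-derived strain.

First, obtain dpy-7syn1. Its two GATA changes confine expression to the hypodermis, whereas unmodified dpy-7 is slightly active in dividing seam cells and could confound your alae result.

Next, amplify a few hundred exonic base pairs from GFP and, separately, from the receptor, avoiding internal BpiI and Esp3I sites. Your vector needs one entry site for each enzyme, with non-palindromic overhangs, to take a fragment in both directions in one reaction. Each finished plasmid should read promoter, outron, sense arm, intron spacer, antisense arm, p10 3′UTR.

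Inject the GFP version with mCherry. Establish separate hypodermal and seam exposures on siblings without red pharynxes, and apply them unchanged to carriers. Overexposing to see leftover hyp7 signal can saturate the seam. Call each tissue absent, reduced or unchanged in each worm. As a rough guide, expect about half of carriers to lose the target signal and many others to dim, with the seam staying bright.

Then inject the receptor version and compare alae between carriers and non-carriers, checking that carriers develop without general defects. For a seam comparison, substitute the first srf-3 intron plus minimal pes-10, and validate it too, since its confinement is less well supported.

Labs have had mixed outcomes with spread, and visible sparing cannot exclude mild knockdown. Rerun the reporters for your scoring stage and any new dose or promoter. If the neighbor dims, cross into sid-1. Signal that returns implicates transport, and signal that stays low suggests leaky expression.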